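Seeing equal amounts of the activation marker CD69 after overnight stimulation, a hasty reader would call two T cell receptors equally sensitive. Yet the marker builds towards a plateau, giving the poorer receptor time to close the gap. At four hours, the two may be far apart.

Someone watching PP7 protein bind RNA in cells could be similarly misled. For reasons still unknown, each molecule stays only seconds, so infrequent images miss most arrivals, and demanding long unbroken binding rejects reporters that work. These cases have no mechanism in common, but each is judged over a longer time than its informative event lasts.

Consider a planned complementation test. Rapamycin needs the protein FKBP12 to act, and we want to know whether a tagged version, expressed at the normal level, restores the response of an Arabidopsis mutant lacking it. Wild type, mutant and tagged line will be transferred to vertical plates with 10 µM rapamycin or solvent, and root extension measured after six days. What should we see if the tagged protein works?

The test rests on a contrast that may be much shorter-lived than the assay. Responsive roots can regain the mutant's growth rate, rather as the weaker receptor draws level. Requiring six days of inhibition is like requiring continuous binding, and risks discarding a functional construct. No rapid imaging is needed here, however, because the change takes days and pen marks preserve its history.

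The relevant fact, though it rests on one medium, is that wild-type roots can escape 10 µM rapamycin after a day or two. Precipitation is suspected but unproven. All three totals may therefore lie close to their controls even if complementation is perfect.

Instead, mark every root tip at transfer and at 24-hour intervals, and trace the segments from a final scan. Divide each day's treated mean by the solvent mean for that genotype and day. Compare all three over the period when wild type is inhibited, probably the first two days. A working construct should lower the ratio then, while the mutant stays near one.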